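Thin biofilm on a coverslip could easily be blamed on a feeble Acinetobacter strain. Yet the same strain lays down much more when its starter culture stands still instead of shaking, probably because chemical signals build up. Diluting to equal density doesn't remove the difference.

Likewise, a probiotic E. coli can die in serum after growth in rich broth but multiply there after minimal medium, by an unknown mechanism. Each apparent trait partly reflects upbringing.

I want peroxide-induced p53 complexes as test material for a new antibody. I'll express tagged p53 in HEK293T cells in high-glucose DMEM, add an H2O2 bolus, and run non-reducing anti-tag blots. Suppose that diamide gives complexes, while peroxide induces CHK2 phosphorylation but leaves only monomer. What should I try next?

Those controls would vouch for detection and delivery, leaving the prior culture unexamined, and its influence can last through a test. My DMEM is the starter or broth. Specifically, though on sparse evidence, high glucose masks these complexes, probably by helping cells dismantle disulfides. I might abandon a workable preparation.

Swapping to PBS at exposure doesn't recover the bands, so my next attempt will use 5.6 mM glucose DMEM during growth as well as treatment. I'll try one night and several days of it, beside the original medium, with untreated controls in both. I'll be looking for reductant-sensitive bands about as strong as those from 200 µM diamide.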